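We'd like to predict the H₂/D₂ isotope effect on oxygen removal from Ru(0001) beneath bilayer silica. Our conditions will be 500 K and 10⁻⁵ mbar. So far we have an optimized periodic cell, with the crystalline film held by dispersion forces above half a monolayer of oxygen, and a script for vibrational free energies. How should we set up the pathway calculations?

Your optimized cell places a weakly attached cover for one state, but doesn't tell you where it goes as the reaction proceeds. Any rule that you choose for moving it is a physical assumption, and because that rule can affect steps unequally, it may decide which one appears to control the rate.

With silica, forbidding sideways motion can raise the OH + H barrier by roughly 0.7 eV, apparently because the transition state loses its place under a ring center, while making water escape much easier. An overall isotope effect mainly reflects the steps that control the rate. With just one film treatment, you might assign it to O–H bond formation when it belongs to hydrogen entry, or the reverse.

Since the registry is unknown, build two limiting cases from your optimized cell. Let the film relax completely in the first. In the second, hold each film atom's x and y at their initial values, with z free. Avoid freezing it outright, which stops it rising over adsorbates. Run nudged elastic bands within each case, including entry and escape through both silica layers, and apply your vibrational corrections for each isotope.

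Then solve the H and D kinetics for each case without mixing energies. The large barrier shift may turn out to have little effect. If the isotope ratios agree, quote the shared value, and otherwise give the range.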